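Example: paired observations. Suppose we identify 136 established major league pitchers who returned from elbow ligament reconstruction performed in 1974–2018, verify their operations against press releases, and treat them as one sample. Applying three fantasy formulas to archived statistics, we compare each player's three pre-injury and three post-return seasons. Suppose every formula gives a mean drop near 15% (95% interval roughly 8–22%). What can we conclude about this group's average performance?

My first thought is that four decades cover considerable changes in surgery and rehabilitation, so one era might drive the average. But each pitcher is compared with himself, and the question concerns this group as a whole. If half the pitchers had no decline, the rest would need a drop of roughly 30%, yet the group mean would still be 15%. The sample probably leans toward recent decades, when the operation became common. That limits what I can say about any particular era without undermining the pooled result.

I also wonder what the drop represents. Fantasy totals reflect playing time as well as effectiveness, and the three formulas share inputs, so their agreement shows only that the choice of scoring matters little. Aging and regression toward the mean could explain a substantial part of the decline, which would matter if I were assigning a cause.

I conclude that these returning pitchers averaged about 15% lower fantasy production in their three post-return seasons than before injury, with an interval of roughly 8–22%, under all three formulas. That descriptive finding stands. It doesn't establish that surgery caused the drop, that every pitcher declined, or how those who never returned fared.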